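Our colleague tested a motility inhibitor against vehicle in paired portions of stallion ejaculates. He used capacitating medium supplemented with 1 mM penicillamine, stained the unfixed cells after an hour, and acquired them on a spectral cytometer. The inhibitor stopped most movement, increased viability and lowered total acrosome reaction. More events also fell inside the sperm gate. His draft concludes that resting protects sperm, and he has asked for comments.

The conclusion is premature. A gated fraction that rises as motility falls suggests that stopping the sperm freed live cells from clumps. In vehicle, those cells remain agglutinated and uncounted, which can cost 20–30 points of viability and inflate total reaction. Spectral unmixing cannot recover them, and this dose of penicillamine does not prevent the bias in stallions.

He should repeat both arms, measuring total motility separately. For each, he should expose one million sperm in 1 mL of Dulbecco's PBS to 1 µL of fixable red viability dye for 30 minutes, then fix with 2% paraformaldehyde. Only then can he disaggregate without creating false deaths. The sequence is a wash, 10 minutes in 1% Triton X-100, a second wash, and resuspension in 133 µL of Accumax. Ten minutes with FITC-PSA (about 37.5 µg/mL) and a further 200 µL of Accumax complete it. All incubations need darkness and room temperature.

Viable cells will be red-dim and reacted cells PSA-dim. I would consider protection only if it persists once vehicle viability approximately equals or exceeds vehicle motility.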